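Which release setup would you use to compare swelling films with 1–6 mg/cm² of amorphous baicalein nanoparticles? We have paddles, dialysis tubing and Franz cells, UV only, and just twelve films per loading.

I'd use paddle over disc, with each film fixed to a glass slide or steel disc so that one face is exposed. It leaves room for swelling and erosion and gives the best chance of sink conditions at 6 mg/cm². Dialysis tubing can become the rate-limiting step and hide differences, while a small Franz receptor will saturate quickly.

Start with 1 cm² pieces in 900 mL at 37 °C and 50 rpm, with the paddle 25 mm above the film. Hold them under the same coarse mesh, with clearance to swell. Complete release gives about 1.1 to 6.7 µg/mL, but high loadings in a persistent gel may release only a few percent (3% of 6 mg gives 0.2 µg/mL). Pilot the highest and lowest loadings first, include low standards, read early samples undiluted, and use a longer path cell if needed. Confirm that crystalline baicalein's solubility in the medium is at least 20 µg/mL, adding about 0.5% SDS if it isn't.

Baicalein oxidises at neutral to alkaline pH, so use degassed phosphate buffer at pH 6.0 to 6.5 if your application allows, and protect it from light. Before using any films, hold a standard under test conditions for eight hours and rescan it. Ascorbic acid helps stability but interferes near 275 nm, so if you add it, use the band near 320 nm with matched blanks.

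Sample at 0.25, 0.5, 1, 2, 4, 6 and 8 hours, correcting for replaced volume, and note when each film disintegrates. Nanoparticles pass through 0.45 µm filters and distort UV readings, so use 0.02 µm filters checked for drug recovery, or centrifuge hard. A raised baseline around 600 nm warns of scattering. Run a placebo film too.

Per loading, I'd allocate two films to a pilot, three to content, six to the comparison and one as a spare. Mix loadings within each run, extract the leftover gel for mass balance, and plot both µg/cm² and percentage released, since percentages alone can hide a plateau. If µg/cm² falls as loading rises, drug may be precipitating inside the gel, so check a spent film by X-ray diffraction if you can.

Franz cells are the better choice if the films will sit on barely moist tissue, provided you replace the receptor medium frequently.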